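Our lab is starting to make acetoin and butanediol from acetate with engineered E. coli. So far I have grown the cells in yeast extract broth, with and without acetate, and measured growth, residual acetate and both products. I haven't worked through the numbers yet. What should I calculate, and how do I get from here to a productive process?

Add the two products together, subtract the total made without acetate, and divide by acetate consumed. Your control is the right one, but be ready for an answer near zero. Rich broth can sustain growth and production with hardly any contribution from acetate, and no calculation will improve that.

Put your effort into a defined recipe. Use a strongly buffered mineral base with trace metals, B vitamins, 5 g/L acetate and about 0.9 g/L aspartate. Asparagine also works, whereas glutamate and succinate are poor replacements. Try an ldhA adhE double knockout alongside your current host, even under fully aerobic conditions.

Seed washed cells at OD600 0.5, grow them at 30°C and retain your paired controls. Experience is limited to E. coli W derivatives, so vary aspartate, including none, to find your minimum effective dose.

Once net production approaches 0.25 g/L, move to a reactor held near pH 7 and pulse acetate back to 4 g/L. Leave aspartate out of the feed, since it is needed only at startup.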